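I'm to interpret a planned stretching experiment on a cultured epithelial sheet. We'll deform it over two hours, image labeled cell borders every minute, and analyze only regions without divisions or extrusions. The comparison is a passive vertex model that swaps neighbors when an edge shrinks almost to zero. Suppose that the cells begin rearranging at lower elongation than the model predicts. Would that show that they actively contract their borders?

Cell division could relax the sheet, but those regions are excluded.

What bothers me is that the reference model assumes a smooth journey to a geometric endpoint. A slow pull on the whole doesn't mean that every element changes slowly. If elements give way early, the reference overstates how much deformation a passive material can hold, and the gap gets credited to whatever mechanism is under study.

For me, that would be active contraction. But passive droplets in dense, confined emulsions can lose a contact abruptly while its flat part is about as long as the liquid junction at its end is wide. They need no adhesion to do so, and models that wait for junctions to touch yield too late. Since the cause is unknown, I can't assume that cells do likewise, or borrow the droplets' number.

So early yielding alone wouldn't establish activity, and I need to test the near-zero cutoff in this tissue. I'll follow many shrinking borders at shorter frame intervals and at two stretch rates, looking for a length at which collapse suddenly speeds up. Separately, I'll run several cutoffs with matching cell size variation and strain, fit the measured elongation at yield, and compare the two lengths. If borders shrink smoothly to almost nothing, the original cutoff stands. If they jump from a finite length, I'll put that length in the model and test whether it depends on myosin before attributing it to contraction.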